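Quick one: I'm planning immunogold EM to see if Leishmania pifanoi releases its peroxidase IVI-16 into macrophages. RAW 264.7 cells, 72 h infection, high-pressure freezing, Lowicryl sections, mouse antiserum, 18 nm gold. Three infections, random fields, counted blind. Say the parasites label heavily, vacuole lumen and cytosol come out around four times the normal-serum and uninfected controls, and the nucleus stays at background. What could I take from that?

The first consideration is how much protein the signal represents. Very roughly, an amastigote occupies 20 femtolitres and the host cytosol 1,000, so one parasite's contents spread through the cytosol would give about 2% of the parasite's labelling density. If parasites label at a hundred times background, a cytosolic excess of three times background requires one or two parasites' worth of antigen. That is feasible for an abundant protein released by several parasites over 72 hours.

The same arithmetic means that parasite death could supply enough. However, spilled protein enters an acidic, proteolytic vacuole and must survive and cross its membrane to reach the cytosol. L. pifanoi normally thrives in unactivated macrophages, so debris is more credible as a contributor to luminal label than as the whole explanation for comparable cytosolic label. It would become a serious alternative if signal were concentrated in cells containing degenerating parasites, which the same sections can reveal.

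Cross-reaction with host peroxiredoxins is another possibility. If antiserum on uninfected cells gives no more label than normal serum, though, baseline cross-reaction is small, and infection would have to raise it many times over to explain the excess. Displacement during preparation is also unlikely. Freezing immobilises protein within milliseconds, antibody and gold blur positions by only about 30 nm, and a clean nucleus argues against general smearing. Nuclear exclusion is reasonable for a peroxiredoxin that assembles into large oligomers.

The result would therefore be good evidence that IVI-16 antigen leaves the parasites and reaches both the vacuole lumen and host cytosol by 72 hours. Densities should be reported by compartment, noting whether label persists around intact parasites and well away from membranes. It would support release into macrophages, while leaving open the export route, any contribution from lysis, and whether the protein is intact and active.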